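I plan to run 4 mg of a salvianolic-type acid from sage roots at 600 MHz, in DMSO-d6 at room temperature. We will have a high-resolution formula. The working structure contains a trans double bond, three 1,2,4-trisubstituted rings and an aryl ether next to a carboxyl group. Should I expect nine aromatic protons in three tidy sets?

Your prediction assumes that every site in a flexible molecule gives a line narrow enough to see. A nucleus switching environments at an intermediate rate can be smeared into the baseline while others remain crisp. That is probably why acids like yours can show too few protons in DMSO-d6, though the explanation is unproven.

So you may see fewer than nine. The aromatic proton ortho to the ether is vulnerable, as is the oxymethine, and you could credit a ring with a substituent it doesn't have.

Take the first count as a lower bound. Subtract observed C–H and exchangeable protons from the formula, and look for unpartnered couplings: a doublet of doublets near 8 and 2 Hz implies a meta proton. Then add a few microlitres of D2O and recount, including any new broad peaks. If gaps remain, record HSQC and HMBC near 328 K before assigning the rings.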